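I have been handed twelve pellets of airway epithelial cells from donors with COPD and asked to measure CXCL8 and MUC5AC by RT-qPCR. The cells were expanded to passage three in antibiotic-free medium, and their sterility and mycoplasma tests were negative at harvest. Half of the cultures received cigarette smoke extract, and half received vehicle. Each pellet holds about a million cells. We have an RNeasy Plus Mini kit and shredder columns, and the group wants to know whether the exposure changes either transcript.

Expression data like these come from lysing everything in a pellet, purifying the RNA and reverse transcribing a measured amount, so I should first ask what the pellet contains.

If it came from sputum, it would contain bacteria. Tough ones probably stay intact in lysis buffer, which would explain why their DNA gets past the gDNA eliminator column and inflates the RNA reading. I would then vortex the lysate for 5 minutes with 0.5 and 1.0 mm ceramic beads before that column, because repeated DNase digestion afterwards damages RNA.

These cells, however, were passaged without antibiotics and tested clean at harvest. The donors' diagnosis does not change that. There are no bacterial walls to break, so the ordinary protocol is right.

1. I will lyse each pellet in 350 µL of Buffer RLT Plus, with reducing agent added as the kit directs.
2. I will spin the lysate through a shredder column to reduce its viscosity.
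3. I will pass it through the gDNA eliminator column and keep the flow-through. The lysis buffer has already released the human DNA, so the column can capture it.
4. I will add one volume of 70% ethanol, bind the RNA to the RNeasy column, wash with RW1 and twice with RPE, and elute in RNase-free water.
5. I will measure concentration by absorbance and check integrity by electrophoresis. The usual integrity number is meaningful because the ribosomal RNA is all human.
6. I will reverse transcribe equal amounts and run qPCR with no-template and no-reverse-transcriptase controls.
7. I will normalise to reference genes that are stable under smoke exposure and compare exposed and vehicle cultures within each donor.

I can start with the supplies already on the shelf, and I have no reason to order beads.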